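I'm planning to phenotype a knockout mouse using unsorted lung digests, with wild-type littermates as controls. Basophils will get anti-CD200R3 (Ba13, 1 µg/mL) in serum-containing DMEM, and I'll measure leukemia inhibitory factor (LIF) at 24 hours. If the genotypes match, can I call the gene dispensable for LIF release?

You'd be judging a requirement long after the trigger, when an initial gap may have closed. Pharmacologists meet this when transcripts suppressed by a protein synthesis blocker later catch up, probably partly through lost feedback, and so appear independent of new protein.

Your gene could look unnecessary too, because induced lung LIF can be present at 3 hours yet back at control levels by 24. Moreover, for unexplained reasons, Ba13 may induce no LIF, IL-4 or oncostatin M at all in these digests.

Stimulate with anti-FcεRIα (MAR-1, 1 µg/mL), which needs no priming, and collect at 3 hours with isotype wells for each genotype. This doesn't hold in every lab, so test both antibodies and times in wild-type cells, and confirm LIF induction there before interpreting the knockout.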